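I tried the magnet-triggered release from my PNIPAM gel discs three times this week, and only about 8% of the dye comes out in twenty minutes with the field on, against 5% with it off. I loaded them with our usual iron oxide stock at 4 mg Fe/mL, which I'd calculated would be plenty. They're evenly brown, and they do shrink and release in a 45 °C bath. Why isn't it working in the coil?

Most likely the discs lose heat as fast as they make it and never reach the transition at about 32 °C. At an illustrative 100 W/g Fe, a 100 µL disc produces only 40 mW. A thin disc stays close to the temperature of its surroundings, and that power warms 2 mL of buffer by just 0.3 °C per minute before losses.

To separate the causes, run a blotted disc in a closed, insulated tube, then equal volumes of stock at 4 mg Fe/mL and plain water. Compare initial heating slopes with a fibre optic probe, since metal probes can self-heat.

1. If disc and stock both heat well, heat loss is the problem. Use minimal buffer, stack several discs and insulate the vial from the cooled coil.

2. If only the stock heats well, the gel is probably stopping the particles from rotating, which removes Brownian heating. Increase the loading, or use particles that still heat when set in a stiff gel. Check the iron per swollen disc too, since mixing and swelling dilute it.

3. If neither heats much more than water, the field is probably too weak for these particles. Centre the sample and raise the amplitude, checking that your calculation used a heating value measured at your field and frequency. If heating stays low and the stock was treated with warm citric acid, check its magnetic content by magnetometry, since etching can leave dissolved iron and tiny fragments that count in an iron assay but barely heat.

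For the next attempt, put three or four discs in about 0.3 mL of buffer, equilibrate at 29 to 30 °C, and use the highest field the coil can sustain. Log the temperature and aim for at least 37 °C. Rinse off surface dye first, and start the field-off control at the same temperature. A particle-free disc in the coil will reveal any background warming.

If that falls short, remake the discs at 10 to 20 mg Fe/mL. First, though, step a disc through baths from 30 to 45 °C to find where release really starts, because hydrophilic comonomers can raise the transition considerably.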